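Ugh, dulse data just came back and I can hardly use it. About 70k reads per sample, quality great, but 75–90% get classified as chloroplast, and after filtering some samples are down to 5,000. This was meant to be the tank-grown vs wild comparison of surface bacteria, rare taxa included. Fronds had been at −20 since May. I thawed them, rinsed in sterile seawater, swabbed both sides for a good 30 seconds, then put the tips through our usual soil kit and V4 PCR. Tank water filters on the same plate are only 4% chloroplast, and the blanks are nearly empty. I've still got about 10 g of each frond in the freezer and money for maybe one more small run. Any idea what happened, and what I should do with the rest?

Most likely, swabbing ruptured the thawed dulse cells and collected their plastid DNA, which V4 primers readily amplify. A bead-beating soil kit can add more. Your filters and blanks argue against contamination.

I'd spend the last run on washes, which spare host cells even after freezing. Swabbing again or grinding would repeat the problem.

- Shake 2 to 3 g per frond in sterile PBS with 1% BFR Peroxyvir, a detergent and enzyme mix that loosens biofilm (two hours, 25 °C, 180 rpm).
- Clear debris at 300 × g for 15 minutes, then spin the supernatant at 10,000 × g for 10 minutes at 4 °C.
- Extract the pellet with a bead-free kit such as GeneJET Genomic.
- Rerun both groups identically, with blanks and a mock community to check for bias.

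The gain varies, so first compare a few washes with your swab extracts by plastid and total 16S qPCR.

If plastid still dominates, add a plastid-blocking PNA clamp, which also suits your existing extracts. Check it against your dominant chloroplast sequence, since the standard one targets land plants. Try roughly 0.25, 1 and 2 µM, adding 10 seconds at 75 to 78 °C before annealing. By qPCR, dulse should amplify later, while tank water should barely shift.

If the clamp is too expensive, try 799F/1193R, after checking that it mismatches the dulse plastid. Those data won't merge directly with V4.

Meanwhile, 5,000 reads will support a comparison of the common taxa, so only the rare ones need the rerun. Analyse swabs and washes separately, since their profiles can differ.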